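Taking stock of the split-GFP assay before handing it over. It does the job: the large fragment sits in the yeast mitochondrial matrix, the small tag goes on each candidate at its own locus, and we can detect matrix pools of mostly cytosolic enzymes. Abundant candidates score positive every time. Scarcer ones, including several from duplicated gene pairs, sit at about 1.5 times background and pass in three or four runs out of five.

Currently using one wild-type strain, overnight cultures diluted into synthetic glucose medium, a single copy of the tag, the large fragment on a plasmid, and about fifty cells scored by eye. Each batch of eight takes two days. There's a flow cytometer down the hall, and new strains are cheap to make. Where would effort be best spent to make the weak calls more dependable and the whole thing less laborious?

I'd put the effort into more signal per protein and a uniform reporter, then move scoring to the cytometer. At 1.5 times background, plasmid variation and scoring fifty cells by eye could easily explain the missed calls.

In order, I would make these changes:

- Integrate the large fragment at a neutral locus, with a matrix-targeted red protein as a reference. This removes copy number variation and lets you normalize for mitochondrial content. Make this the parent of all new strains.
- Use three tandem copies of the small tag, going to seven if needed. Signal usually rises with copy number, but check growth and protein size because longer tags can affect stability or import.
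- Read 20,000 or more cells per sample by flow, from three independent clones grown in a 96-well plate. Gate on singlets and size, and compare median green to red ratios with the untagged parent. Try your existing strains first, as this takes only an afternoon.
- Standardize growth to an OD600 of about 0.5 in low-fluorescence medium without riboflavin and folic acid. Add extra adenine if the strain is ade2. Compare glucose with galactose or glycerol, since glucose represses mitochondrial development, though switching can also change targeting.

Put an abundant, strictly cytosolic protein with the same tag on every plate, along with a weak known matrix protein. The cytosolic control matters most, because extra repeats also amplify any complementation before import. Fix the threshold in advance, for example three standard deviations above the mean of the negative cultures, and image each new positive once, since flow cannot show where the signal is.

For duplicated pairs that remain borderline, try deleting the partner, which sometimes raises expression, and report that result separately. Confirm important holdouts by protease protection of isolated mitochondria.

Before handing over, run a panel of strong, weak and negative strains on three separate days, then freeze it with the protocol and saved gates.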